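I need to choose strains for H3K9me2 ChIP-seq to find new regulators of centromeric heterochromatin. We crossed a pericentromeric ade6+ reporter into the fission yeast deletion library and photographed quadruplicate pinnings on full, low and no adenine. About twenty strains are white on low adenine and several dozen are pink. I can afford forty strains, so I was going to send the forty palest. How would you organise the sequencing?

Choose the strains again first, using the plates without adenine. Colour finds strong defects about as well as growth does, but pink colonies would fill half your budget with poor prospects. Expect intermediate growers to be roughly four times richer in known silencing genes than intermediate colours.

Score colony size as 1 (strong), 2 (intermediate), 3 (slightly above wild type) or 4 (wild type). Keep every 1 and 2, however red, and reserve no places for pink strains.

The evidence for that advantage is limited, so check it in your photographs. For each class of each readout, divide known silencing genes by total strains. Extend the growth list if known genes still appear in class 3.

Confirm the deletions by PCR, then measure native centromeric transcripts by RT-qPCR. Sequence the unannotated mutants that reach at least twice the wild-type level, alongside wild type, clr4Δ and input controls. If fewer than forty qualify, spend the remainder on biological replicates.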